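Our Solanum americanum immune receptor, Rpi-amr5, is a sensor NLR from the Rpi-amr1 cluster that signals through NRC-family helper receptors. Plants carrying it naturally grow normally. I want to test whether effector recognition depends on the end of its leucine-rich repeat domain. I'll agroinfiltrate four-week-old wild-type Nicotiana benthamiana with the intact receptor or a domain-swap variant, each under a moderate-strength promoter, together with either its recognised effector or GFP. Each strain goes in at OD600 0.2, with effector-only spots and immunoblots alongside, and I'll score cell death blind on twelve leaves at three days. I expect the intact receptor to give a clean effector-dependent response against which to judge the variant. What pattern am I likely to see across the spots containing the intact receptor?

A collapsed spot registers that enough helper NLR, or another death pathway, has been activated to kill the tissue. It does not identify the trigger. Intact Rpi-amr5 with its effector should give death, provided a N. benthamiana NRC can serve it, which is reasonable for a relative of Rpi-amr1. A clean response also requires the receptor to stay silent with GFP.

Effector toxicity would appear in the effector-only spots. A combined OD600 of 0.4 is modest and unlikely to cause collapse in three days, while the immunoblots will reveal failed expression. None of these calls for a change.

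The evidence for silence without effector is that plants naturally carrying Rpi-amr5 grow normally. However, that shows restraint at native abundance, beside the helpers and other proteins with which it evolved. Here it will be expressed from multiple T-DNA copies among another species' NRCs. A sensor that leaves its own helpers at rest can activate a foreign one, or respond to a foreign host protein. A moderate promoter reduces the dosage problem but cannot remove such a mismatch, and wild-type leaves supply their helpers in every spot.

This risk therefore survives, and it affects the whole comparison. Because death scores saturate, basal activation could hide real recognition by day three. A swap that merely reduced basal activity could then be mistaken for one that impaired recognition.

The pattern to plan for is thus death with the effector and quite possibly with GFP too, while effector-only spots stay healthy. Autoactivity is unmeasured, but a clean baseline cannot be assumed. Before the twelve-leaf comparison, the intact receptor should be tested with GFP and with effector on a few leaves. If the GFP spots die, the comparison should move to NRC-knockout plants supplied with a helper, preferably from S. americanum, that supports death only when the effector is present.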